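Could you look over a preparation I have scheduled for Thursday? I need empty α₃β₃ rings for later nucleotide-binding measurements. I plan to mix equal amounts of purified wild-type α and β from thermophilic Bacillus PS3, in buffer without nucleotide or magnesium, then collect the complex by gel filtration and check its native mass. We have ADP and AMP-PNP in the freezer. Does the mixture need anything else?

Use your nucleotide-free protocol as written. Nucleotide choice matters when an F₁ needs it to assemble: the Acetobacterium woodii enzyme shows whole rings in native spectra with ATP, ADP or ATPγS, but at most α₂β₂γε with AMP-PNP. Experience differs between labs, so anyone in that position should check against wild type with ATP. Your subunits come from PS3, however, and form α₃β₃ without ATP or magnesium, so no analogue is involved. Leave both stocks in the freezer, collect the ring fraction and check its mass as planned.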